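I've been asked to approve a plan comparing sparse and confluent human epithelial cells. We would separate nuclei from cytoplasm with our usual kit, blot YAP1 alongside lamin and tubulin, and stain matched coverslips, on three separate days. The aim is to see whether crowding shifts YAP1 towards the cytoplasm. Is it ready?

I pause at any separation that a lightly attached component has to survive, because whatever the procedure removes looks as though it was never there. In heart tissue cultures, the enzyme used to collect cells probably also strips the dish coating, so that productive tissue seems spent. YAP1 can suffer its own unintended removal, washing off chromatin and leaving binding underestimated.

For a chromatin measurement through harsh washes, I would therefore crosslink with DSP. But we are asking only about a shift between nucleus and cytoplasm, and ordinary fractionation does detect density-dependent YAP1 shifts, generally in agreement with imaging. Labs differ over leakage, and our coverslips already provide the routine check. I'll approve the plan without crosslinking, load equal cell equivalents, and read the blots beside the images.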